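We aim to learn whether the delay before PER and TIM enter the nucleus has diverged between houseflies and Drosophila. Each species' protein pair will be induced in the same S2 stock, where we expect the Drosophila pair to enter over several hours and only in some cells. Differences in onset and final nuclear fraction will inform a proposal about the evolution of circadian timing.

An entry lag in culture can reflect the host cells as well as the proteins. In one slow S2 subline, presumably short of importin α1, supplying that factor makes Drosophila PER and TIM enter sooner and more completely, although extra importin α1 does not shift the fly's period. A simple species comparison could therefore mistake a response to our culture for clock evolution.

We will first give the wild-type Drosophila pair either constitutive, full-length importin α1 or an equal mass of empty vector. A blinded observer will classify at least 100 cells per condition as nuclear, uniform or cytoplasmic at two, four and eight hours after induction. PER alone will provide a cytoplasmic control. The housefly pair, which may respond differently, will undergo the same test.

If neither pair responds, we will omit importin. Otherwise, we will estimate the species difference separately with and without it and describe entry as sensitive to importin dose. We will exclude any gap that closes with added importin from our evidence for divergent clock timing.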